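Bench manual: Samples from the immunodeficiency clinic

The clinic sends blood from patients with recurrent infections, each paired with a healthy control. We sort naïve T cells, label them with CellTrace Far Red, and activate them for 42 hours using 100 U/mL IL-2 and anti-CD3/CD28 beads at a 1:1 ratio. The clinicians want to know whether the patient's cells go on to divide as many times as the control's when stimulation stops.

1. Pull off the beads, wash twice, and count. This ends stimulation and sets the survival baseline.
2. Prepare the main wells with anti-IL-2 (5 µg/mL MQ1-17H12), anti-CD25 (1 µg/mL basiliximab), **and 31.6 U/mL IL-2**. Blockade removes the influence of unequal IL-2 secretion, but without the supplement, cell death makes the final time points unreliable. The dose deliberately surpasses what the antibodies neutralize and still maintains viability without extra divisions. Do not count on that if basiliximab is omitted.
3. Plate antibodies-only and medium-only wells. The first tests the supplement, and the second exposes the effects of secreted IL-2.
4. Acquire absolute live counts every day for four days. Correct generation i for doubling with C_i = N_i/2^i, and report the greatest Σ(i × C_i)/ΣC_i reached.
5. Compare the main and antibodies-only wells, because the doses originate from one group and patients may respond differently. Late ΣC_i should improve, with comparable Myc decline and mean division wherever counts suffice. Repeat with less IL-2 if division is higher.
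6. Consult the medium-only wells before commenting on survival, since the main wells can hide poor IL-2 production.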